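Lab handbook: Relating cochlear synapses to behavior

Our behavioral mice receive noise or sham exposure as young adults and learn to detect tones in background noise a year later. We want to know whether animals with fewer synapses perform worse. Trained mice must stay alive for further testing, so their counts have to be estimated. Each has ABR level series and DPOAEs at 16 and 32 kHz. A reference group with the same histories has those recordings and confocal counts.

1. Extract wave 1 amplitude at 60 dB SPL. The customary 80 dB is meant to limit outer hair cell influence, yet it predicts broad synapse loss less accurately, and poorer estimates can blur a relationship with behavior. Growth slopes offer no improvement.
2. Inspect the weakest ears. If the peak is unclear, collect more averages before turning up the sound, so that you keep the benefit of the moderate level.
3. In the reference group, fit synapses = b0 + b1 × amplitude at matching frequencies. A DPOAE term is optional because it barely changes the error.
4. Run repeated ten-fold cross-validation, keeping each mouse's data together to prevent leakage. Require lower root-mean-square error than intercept-only and DPOAE-only models. Choose among 60, 70, and 80 dB inside the training folds, since support for 60 is limited to one strain.
5. Apply the equation to the trained mice and relate the estimates to performance, allowing for errors of around two synapses per inner hair cell. Leave out recently exposed animals, whose focal lesions would be underestimated.
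6. Examine DPOAEs against behavior too, because hair cell damage accompanies synapse loss and could explain an association.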